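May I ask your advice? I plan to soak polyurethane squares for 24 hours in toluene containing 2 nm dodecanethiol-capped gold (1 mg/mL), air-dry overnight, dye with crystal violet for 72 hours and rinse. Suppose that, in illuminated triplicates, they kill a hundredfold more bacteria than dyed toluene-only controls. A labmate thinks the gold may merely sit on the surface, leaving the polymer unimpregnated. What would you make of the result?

Let's first see how far the gold could travel. With its ligands, each particle is about 5 nm across and diffuses at roughly 10⁻¹⁰ m²/s in toluene. Toluene swells polyurethane, and even if the network slows diffusion a thousandfold to a hundred-thousandfold, we get roughly 10 to 100 μm in 24 hours. Some entry is plausible, although a tight network could exclude particles. A 10 μm liquid film drying on the square would also leave about 1 μg/cm², on the order of a monolayer, so your labmate could be partly right.

Would that change our reading? Singlet oxygen travels only a few tenths of a micrometre before decaying, so killing depends on the outermost material either way. Deeply buried gold contributes little, and any surface gold has already survived three days of dyeing and a rinse. Our control also shares the solvent and dye treatments.

We can therefore conclude that the gold treatment improves killing by the illuminated, dyed polymer about a hundredfold, wherever the particles sit. The result does not establish their depth, so we would call the material gold-treated, and examine a cross-section only if we wanted to claim impregnation throughout.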